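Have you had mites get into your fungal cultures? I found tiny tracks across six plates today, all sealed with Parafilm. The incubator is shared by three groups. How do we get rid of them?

I don't keep cultures myself, but those tracks are typical of mites, which get past Parafilm easily. Confirm under a dissecting microscope, then tell the other groups today, because you'll all need to clean up together.

Bag and autoclave infested plates, and quarantine everything else from that incubator. Look for the source, often old cultures, soil or plant material. Empty the incubator, wash it with detergent, including the door seals, and wipe with 70% ethanol. If it allows, run it at 60 °C for several hours or overnight, since wiping misses eggs. Clean nearby benches too.

Restart from frozen stocks wherever possible. For irreplaceable strains, transfer hyphal tips from an untracked margin onto antibiotic agar, then subculture twice more, checking for mites and stray moulds each time. Freezing a plate at minus 20 °C for a few days can also kill mites, but some fungi won't survive, so take your subcultures first. Refrigeration only slows them down.

Afterwards, keep each group's plates in separate boxes, standing in trays of soapy water or ringed with double-sided tape, and store environmental samples elsewhere. Inspect weekly for a month to catch late hatchlings. If they return, look for a missed source before considering an acaricide.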